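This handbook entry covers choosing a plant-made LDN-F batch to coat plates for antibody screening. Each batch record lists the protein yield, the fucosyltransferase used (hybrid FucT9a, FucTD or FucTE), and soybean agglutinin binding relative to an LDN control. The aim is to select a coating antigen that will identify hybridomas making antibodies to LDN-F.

People usually choose the weakest lectin binder, but absent GalNAc silences the lectin just as masked GalNAc does.

1. Prefer FucTD or FucTE, which give mostly LDN-F. FucT9a gives less, plus substantial fucosylated terminal GlcNAc that could select unwanted antibodies.
2. Verify each batch, because that preference rests on one carrier and host. Record mass spectra of PNGase A-released glycans before and after β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase treatment, which spares fucosylated antennae.
3. Rank batches by LDN-F's fraction of total glycan intensity after treatment. Log the product 203 Da lighter separately, because it lacks GalNAc.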